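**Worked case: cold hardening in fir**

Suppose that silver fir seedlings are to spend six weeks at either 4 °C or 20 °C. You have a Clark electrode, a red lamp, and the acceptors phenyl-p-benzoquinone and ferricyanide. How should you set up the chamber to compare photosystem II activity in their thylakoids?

The measured product is also a possible substrate for something else in the preparation. Whenever a treatment stimulates removal of a product, it can appear to suppress its formation.

Pine thylakoids consume oxygen in the light despite these acceptors, more strongly in the cold, bright conditions of early spring, and readings in air exaggerate their loss of activity. If fir does likewise, the chilled seedlings will seem more impaired than they are. This is a suspicion, so test it while measuring.

Use the procedure that works for pine. Bubble nitrogen through the buffer until oxygen reads zero, add thylakoids in darkness, and continue until the oxygen they introduce is gone, about 8–10 seconds. Stop the gas, seal without bubbles and illuminate for 60 seconds, taking the early linear slope as a net rate. Run matched aliquots from both groups in air. If those traces are lower or reversed, base the comparison on the purged runs.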